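A light-producing reporter is supposed to tell bacteriologists whether a mutated signalling enzyme still works. Yet a badly weakened enzyme can retain enough activity to control the light fully. Important parts of the protein then get dismissed, until someone purifies it and measures its reaction rate.

Yeast biologists meet a similar problem when watching proteins enter compartments called peroxisomes. The carrier that takes them there is so plentiful that delivery can look normal in a transport mutant. The fault emerges when the carrier is made scarce. In both cases, the visible result tops out long before the machinery does.

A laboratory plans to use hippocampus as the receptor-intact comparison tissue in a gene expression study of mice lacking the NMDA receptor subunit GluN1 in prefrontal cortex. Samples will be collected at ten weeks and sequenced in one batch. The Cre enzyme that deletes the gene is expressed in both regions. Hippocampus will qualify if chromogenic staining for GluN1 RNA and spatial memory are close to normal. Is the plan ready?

Both qualifying tests may have room to spare. Memory, like the bacterial light, is a distant outcome that partial function may sustain. Stained neurons, like surplus carrier, probably cover for what is missing in a crowded layer. The comparison tissue could therefore be partly a knockout, shrinking the very differences being sought. Here, however, the gene is lost cell by cell, so even an accurate tissue average would be insufficient.

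The plan needs another step, because nearly normal staining and behaviour can accompany missing NMDA currents in about half the neurons. Record individual hippocampal cells from several ten-week-old mutants and Cre-free controls, in magnesium-free solution. Silence the other fast glutamate receptors with 20 µM NBQX, and look for slow currents that the NMDA blocker D-AP5 abolishes at 50 µM. Count the cells that had synaptic activity but lack these currents before accepting the tissue as intact.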